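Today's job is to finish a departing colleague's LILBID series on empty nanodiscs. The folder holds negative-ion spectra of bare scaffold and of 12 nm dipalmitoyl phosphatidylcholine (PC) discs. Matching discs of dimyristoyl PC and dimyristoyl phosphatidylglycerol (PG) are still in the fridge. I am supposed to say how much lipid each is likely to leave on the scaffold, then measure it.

Both PCs should stay high, since PC barely responds to these chain changes. Short saturated PG should keep around half as much, and smaller discs would lower it further. I won't credit PG for its charge or hydrogen bonds, because even with dioleoyl tails it merely equals PC, as does phosphatidylserine. The evidence is thin, so I'll run replicates of all three at one disrupting laser energy. My count will be the monomer's full width at half maximum in daltons, less the bare scaffold's, with the difference divided by lipid mass.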